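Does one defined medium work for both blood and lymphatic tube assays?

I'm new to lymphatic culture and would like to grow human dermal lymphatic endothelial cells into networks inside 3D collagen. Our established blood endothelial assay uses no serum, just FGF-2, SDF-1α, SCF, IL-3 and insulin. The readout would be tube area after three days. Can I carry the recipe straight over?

Accepted answer: It works as a base, but it needs additions. Left with only those factors, your cells will chiefly produce cords with few lumens, which look as though they fall apart later. An area measurement could mistake those cords for tubes.

Use FGF-2 at 50 ng/mL and SDF-1α, SCF and IL-3 at 40 ng/mL each, with your insulin supplement. Then counter regression in three ways:

- Elevate cyclic AMP using 10 µM forskolin and 100 µM IBMX.
- Suppress p38 using 10 µM SB239063.
- Inhibit the tubulin deacetylase HDAC6 using 10 µM tubacin.

All four belong in the medium you add right after the collagen solidifies. Refeed with the full mixture after two days and fix after three. Branched networks with open lumens develop in that window, with no added VEGF-C or phorbol ester.

The evidence is mostly pictures from one lab, and the mechanism is unsettled. Check it yourself by viewing CD31-stained gels, with and without drugs, in confocal cross-section. Media containing serum or VEGF-C may not have the same problem.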